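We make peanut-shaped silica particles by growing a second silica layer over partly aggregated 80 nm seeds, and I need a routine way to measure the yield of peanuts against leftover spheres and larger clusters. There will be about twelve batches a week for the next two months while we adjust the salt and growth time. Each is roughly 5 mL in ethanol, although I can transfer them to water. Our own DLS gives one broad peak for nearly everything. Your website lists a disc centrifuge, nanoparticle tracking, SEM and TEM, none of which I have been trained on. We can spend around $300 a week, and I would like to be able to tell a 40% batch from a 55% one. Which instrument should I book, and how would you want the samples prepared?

Book the disc centrifuge. It should resolve spheres, peanuts and larger clusters well enough to distinguish 40% from 55%. Twelve samples should take about half a day, but confirm that rates and training fit your budget.

1. Transfer 0.5 mL of each batch into water without drying it, dilute to roughly 1 mg/mL, and bath sonicate for five minutes.
2. Bring seeds and, ideally, spheres grown without aggregation to identify the singlet peak.
3. Start with 100 µL injections on an 8 to 24% sucrose gradient at about 22,000 rpm, running one batch in duplicate.
4. Report consistently by number or mass, since these differ substantially.

Initially, check two batches by SEM, because loose doublets sediment much like peanuts. Dry dilute ethanol suspensions on silicon and count 400 particles each.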